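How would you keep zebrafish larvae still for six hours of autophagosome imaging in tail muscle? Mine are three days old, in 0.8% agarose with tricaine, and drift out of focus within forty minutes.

I would use a firmer mount and let everything reach temperature before starting, because slow focus loss usually comes from settling or thermal drift. To tell which, add fluorescent beads to the agarose and dry a few onto the glass. If the beads on the glass lose focus, the microscope or dish is drifting. If only the embedded beads move with the fish, the gel is slipping, and if the fish moves alone, it needs better restraint or anesthesia.

Anesthetize for ten minutes in 160 to 200 mg/L tricaine buffered to pH 7. Mount in 1.2 to 1.5% low-melting agarose containing tricaine, cooled to about 35°C, in a glass-bottom dish. Carry over as little water as possible, since it dilutes the gel, and hold the larva on its side with the tail flat against the glass while it sets. Fill the well to its edges to anchor the gel, wait fifteen minutes, then cover with warm E3 containing tricaine and fit a lid.

Warm the enclosure and objective to 28°C for at least an hour, clamp the dish and let it settle on the stage for thirty minutes. Use hardware autofocus if available, remembering that it follows the glass and not the fish. Take stacks with 10 to 15 µm of spare depth on each side, every two to five minutes at low laser power. The larva will still grow, so choose somites near the cloaca as a landmark and register afterward with Correct 3D Drift in Fiji.

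If twitching persists, combine tricaine with a low, titrated dose of isoeugenol rather than raising it and depressing the heart. Injecting alpha-bungarotoxin mRNA at the one-cell stage is another option if your animal protocol allows it. On a light sheet, FEP tubes work well.

Mount several larvae, exclude any whose circulation slows, and keep controls immobilized for equally long, since anesthesia and inactivity may themselves alter muscle autophagy.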